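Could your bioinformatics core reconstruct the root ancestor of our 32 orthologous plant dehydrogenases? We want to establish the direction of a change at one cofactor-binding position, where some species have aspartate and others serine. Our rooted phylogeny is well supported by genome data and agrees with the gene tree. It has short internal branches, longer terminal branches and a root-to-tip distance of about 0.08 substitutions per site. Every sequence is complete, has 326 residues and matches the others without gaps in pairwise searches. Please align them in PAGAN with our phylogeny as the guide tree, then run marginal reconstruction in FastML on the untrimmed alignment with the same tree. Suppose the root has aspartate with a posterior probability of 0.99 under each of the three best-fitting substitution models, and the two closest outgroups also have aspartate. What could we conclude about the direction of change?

A posterior of 0.99 is conditional on the alignment, the tree and the model, so its worth depends on how secure those are. Using one phylogeny for both alignment and reconstruction can be circular, because PAGAN places gaps in ways that suit its guide tree. Your sequences, however, are complete, equally long and match without gaps. There is effectively one alignment, and any sensible guide tree would put the same residues in your column. Trimming or trying other aligners would add nothing.

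A misplaced root could reverse the apparent direction, and short internal branches can leave a gene with a different history from its species. But your rooted tree has genome-wide support and the gene tree agrees with it. Aspartate in both of the closest outgroups also means that a small rearrangement near the base would be unlikely to favour serine.

Could a serine ancestor have left this same pattern through repeated changes to aspartate? At 0.08 substitutions per site from root to tip, multiple changes at one position should be uncommon, even on your longer terminal branches. A cofactor-binding site can be under unusual selection, which all three models might miss, so their agreement does not wholly exclude convergence. Still, exchanging serine and aspartate takes at least two nucleotide substitutions, and a serine root would require extra exchanges to explain both the outgroups and your aspartate-bearing species. Nothing you describe favours that longer history. It is only a reason not to treat 0.99 as exact.

The two-step route does mean that another residue may have intervened. The root state alone also won't tell you how many times serine arose, which you would read from the internal nodes, or whether cofactor preference changed, which is a biochemical question.

We can run the analysis as you specified. With those results, you could conclude with high confidence that aspartate is ancestral in this group and serine is derived, so the direction of change was from aspartate to serine.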